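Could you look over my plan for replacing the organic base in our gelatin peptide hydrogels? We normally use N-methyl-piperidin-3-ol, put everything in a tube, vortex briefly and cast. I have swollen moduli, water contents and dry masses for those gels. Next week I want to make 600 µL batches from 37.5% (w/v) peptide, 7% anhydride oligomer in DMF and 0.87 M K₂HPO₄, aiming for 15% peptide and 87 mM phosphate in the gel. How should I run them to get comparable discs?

Change your mixing order so that the oligomer goes in last. Concentrated K₂HPO₄ throws a white precipitate when it meets the peptide, probably through local salting out. It redissolves with mixing, but in your usual routine the network would start forming before it had gone, leaving weak, uneven discs. Adding phosphate last invites the same trouble.

1. Add 60 µL of phosphate to 240 µL of peptide. Keep the full dose despite the cloudiness, as the amines need base to stay reactive.
2. Mix thoroughly for at least 30 s, and carry on until the liquid is completely clear. This step matters most.
3. Add 300 µL of oligomer and start timing.
4. Vortex for 5 s and cast straight away.

Allow roughly three times your usual gelation time, and use a test disc to settle the schedule. After washing, compare swollen storage modulus, water content and salt-corrected dry mass with organic-base controls. They should be broadly similar. The evidence for this procedure is narrow, so first confirm in a spare tube that your own gelatin clears.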